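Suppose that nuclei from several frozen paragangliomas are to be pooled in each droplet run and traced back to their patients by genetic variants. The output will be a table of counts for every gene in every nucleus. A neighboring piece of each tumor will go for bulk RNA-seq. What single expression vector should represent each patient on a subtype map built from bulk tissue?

Compute two vectors, one from all nuclei and one from neoplastic nuclei, and let the paired bulk choose between them.

Each count comes from a nucleus that markers and inferred copy number can class as neoplastic or normal. For gene g, call the two totals T(g) and N(g). The all-nuclei sum is A(g) = T(g) + N(g). Scaling each vector to add up to one gives

a = (1 − f)t + fn,

where f is the share of counts from normal nuclei. Therefore

a − t = f(n − t).

The two candidates coincide when f is near zero and separate as it grows. In these tumors, normal nuclei range from almost none to roughly three quarters of the total.

The algebra does not say which vector lies nearer bulk. In practice, a generally clusters with its bulk partner, but the normal term sometimes displaces it, and t then recovers the match, although the partner is whole tissue. Laboratories' findings on this are mixed.

So normalize, platform-correct and project both sets, score each against paired bulk by subtype call and correlation, and keep the one that agrees better across patients.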